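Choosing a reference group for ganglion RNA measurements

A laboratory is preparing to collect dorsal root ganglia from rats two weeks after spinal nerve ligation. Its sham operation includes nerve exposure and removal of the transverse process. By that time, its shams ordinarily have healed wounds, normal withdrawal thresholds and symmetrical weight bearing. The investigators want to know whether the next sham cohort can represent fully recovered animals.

Such rats may still overreact to painful forces on the operated side, which threshold testing misses. Before surgery and at endpoint, grade responses to filaments up to about 100 g as 0 (none), 1 (contraction), 2 (withdrawal), 3 (moving away) or 4 (licking or biting). Integrate max(mean score − 1.2, 0) over force, always starting where that paw reached 1.2 preoperatively. Compare the change in area with that of naive rats tested alongside. Recovery requires a confidence interval excluding a meaningful sham excess. Findings are sparse and vary among laboratories, so verify the effect locally.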